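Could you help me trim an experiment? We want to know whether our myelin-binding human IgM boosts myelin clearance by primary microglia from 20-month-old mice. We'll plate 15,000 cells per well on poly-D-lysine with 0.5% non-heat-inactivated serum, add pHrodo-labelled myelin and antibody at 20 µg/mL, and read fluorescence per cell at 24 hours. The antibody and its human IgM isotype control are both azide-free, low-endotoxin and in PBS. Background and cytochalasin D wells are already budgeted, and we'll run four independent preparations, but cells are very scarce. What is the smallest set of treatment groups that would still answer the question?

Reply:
The tempting minimum is two groups, your antibody and its isotype, each with labelled myelin. Matching PBS, low endotoxin and absence of azide remove the obvious formulation differences. Whether two is enough then depends on whether the control IgM can stand in for no antibody at all.

In these wells, that is doubtful. Human IgM preparations can be polyreactive, including towards phospholipids exposed on damaged membranes, and myelin debris offers plenty of those. Your serum retains complement, albeit at low concentration, and microglia make complement components themselves. Control IgM could therefore promote uptake through complement receptors. If both antibodies gave the same signal, you could not tell whether neither worked or both did. Conversely, if the control suppressed uptake, an inactive antibody would look beneficial. Background and cytochalasin D wells cannot resolve this, because neither measures uninhibited basal uptake.

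That same complement argument might seem to call for heat-inactivated serum or receptor blockade, but those would explain an effect you have yet to establish. Young microglia are similarly dispensable, since you are asking whether aged cells respond, without claiming that the antibody restores youthful function. A dose series can wait too, provided your conclusion is confined to 20 µg/mL.

The single reading at 24 hours could miss an early acceleration that has since plateaued, and pHrodo reports material in acidic compartments rather than completed degradation. This limits the claim to myelin accumulation at that time, but does not require another treatment. Normalising per cell already handles modest differences in survival or attachment.

Run three groups, all with myelin: PBS vehicle, isotype IgM and your IgM. Put all three in each of the four preparations and compare them within preparation, giving up technical replicates before giving up the vehicle. An active isotype is only a risk, but I am fairly sure it is large enough to justify those few wells when repeating the work means more 20-month-old mice.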